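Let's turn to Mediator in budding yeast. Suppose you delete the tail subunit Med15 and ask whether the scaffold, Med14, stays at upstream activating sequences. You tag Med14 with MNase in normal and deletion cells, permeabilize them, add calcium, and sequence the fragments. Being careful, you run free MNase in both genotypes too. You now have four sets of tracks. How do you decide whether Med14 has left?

You'll want to divide by free MNase. But that enzyme has a promoter too, and you've just mutated Mediator! If it becomes more abundant and cuts more, retained Med14 looks lost, even after depth scaling.

So run a western and overlay your controls. If the genotypes differ, use transcription end sites, which are nucleosome-depleted, should lack Mediator, and share the promoter's digestion. Within one library, divide each gene's 500 bp upstream signal by the 500 bp centered on its end. Take log2, then mutant minus wild type. Score free MNase by itself. If it moves as much, you cannot claim altered binding.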